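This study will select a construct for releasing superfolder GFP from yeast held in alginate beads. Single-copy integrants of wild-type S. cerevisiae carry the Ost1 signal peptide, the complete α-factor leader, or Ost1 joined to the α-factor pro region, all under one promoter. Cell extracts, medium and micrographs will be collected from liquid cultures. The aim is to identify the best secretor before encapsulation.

The direct Ost1 fusion will be the default, and the primary comparison will set it against the hybrid. The pro region chiefly rescues posttranslational ER entry of this GFP, making it dispensable behind cotranslational Ost1. Despite faster ER export and good performance in Pichia, the hybrid is expected to yield less here, with greater Vps10-dependent loss.

1. We will immunoblot medium and cells at the intended expression level and rank constructs by secreted GFP per unit of biomass.
2. We will verify processing by size, using mass spectrometry where unclear.
3. We will score cytosolic fluorescence as failed entry, and vacuolar fluorescence, confirmed with FM 4-64, as diversion. ER clearance will not determine rank, because a strain with a visible ER pool can secrete more.

Because results from other laboratories are mixed, a reproducible advantage in correctly processed product will override the default. Any later cargo, including another fluorescent protein, will require a fresh comparison of all three leaders for yield and processing.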